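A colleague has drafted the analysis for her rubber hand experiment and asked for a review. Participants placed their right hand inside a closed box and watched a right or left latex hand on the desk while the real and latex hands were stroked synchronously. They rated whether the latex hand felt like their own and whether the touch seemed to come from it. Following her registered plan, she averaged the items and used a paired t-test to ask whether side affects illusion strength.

Keep the registered average and the paired test. They suit this design and answer the question she asked.

There is a related design in which averaging deserves suspicion. When the real hand lies in plain sight next to the artificial one, people may feel touch on both, and that sensation may survive a switch to the wrong side even though ownership weakens. Mixing it with ownership can then conceal an effect of side, so ownership has to be tested alone.

Her participants' hands were inside a closed box. This is the classic illusion, in which touch is felt mainly on the rubber hand. Her touch question asks about that relocation, which is a customary part of the illusion score, and nothing in her average measures touch on two visible hands. There is no reason to carry over a prediction from the other design or to change her primary outcome.

She should report the mean of the right-minus-left differences in the combined score, its confidence interval, the paired t statistic and dz = t/√n. The usual table of item means will complete the write-up.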